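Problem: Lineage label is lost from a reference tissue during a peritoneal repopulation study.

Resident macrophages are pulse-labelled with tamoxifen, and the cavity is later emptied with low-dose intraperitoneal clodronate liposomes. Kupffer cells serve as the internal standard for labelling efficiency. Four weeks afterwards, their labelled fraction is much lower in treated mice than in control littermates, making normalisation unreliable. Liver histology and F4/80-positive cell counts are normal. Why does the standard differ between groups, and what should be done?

The clodronate has most likely depleted the standard itself. Intraperitoneal liposomes drain into the circulation and can kill most Kupffer cells within a day, even at low doses. Unlabelled monocytes replace them, restoring F4/80 counts and histology by four weeks while permanently diluting the label.

The quickest check is to stain existing liver for CLEC4F and TIM4. An excess of unlabelled, CLEC4F-positive, TIM4-negative cells supports replacement, although some recruits will already have acquired TIM4. Kupffer cell loss 24 hours after dosing, compared with PBS-liposome controls, would confirm depletion. Unequal tamoxifen induction is less likely and would also lower labelling in protected sites such as the brain.

Treated mice should not be normalised to their own Kupffer cells, because this inflates the apparent persistence of peritoneal residents. For existing data, report raw labelled fractions and absolute counts, estimating efficiency from control littermates given the same tamoxifen.

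In future cohorts, use microglia if the driver labels them, since liposomes do not cross the intact blood-brain barrier. First verify in controls that their labelling tracks that of peritoneal macrophages, as a saturated standard hides variation. Otherwise, randomise after tamoxifen and cull a baseline group just before depletion. There may be no clodronate dose that empties the cavity yet spares the liver, so a lower dose rescues the Kupffer standard only if a pilot shows that the liver label is preserved.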